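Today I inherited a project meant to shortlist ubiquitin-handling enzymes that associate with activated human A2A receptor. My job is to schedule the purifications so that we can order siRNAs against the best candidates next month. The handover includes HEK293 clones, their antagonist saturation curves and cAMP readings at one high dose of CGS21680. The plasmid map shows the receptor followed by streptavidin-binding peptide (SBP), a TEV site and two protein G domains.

My shortlist depends on the bait responding normally, and nothing in this folder establishes that. With this cassette on its tail, A2A needs something like twenty times more agonist for a half-maximal cAMP response. Antagonist affinity is unaffected, and a saturating dose can hide the shift, so both inherited checks could pass. If the tag hinders Gs, as seems likely, it might disturb other partners too.

I will therefore schedule recloning first. The new order will be two protein G domains, TEV site, SBP and full receptor, ending at its native stop. The short N-terminus looks unpromising without a signal peptide, but tagging there preserves signalling.

Next I will match about three clones to untagged lines by Bmax, so that spare receptors cannot flatter them, and measure complete CGS21680 curves. Purification starts only when the tagged-to-untagged EC50 ratio is within clonal scatter of one and the plateaus are similar.

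The siRNA order can wait for those purifications. I will check ubiquitination separately, because normal cAMP responses cannot vouch for it.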